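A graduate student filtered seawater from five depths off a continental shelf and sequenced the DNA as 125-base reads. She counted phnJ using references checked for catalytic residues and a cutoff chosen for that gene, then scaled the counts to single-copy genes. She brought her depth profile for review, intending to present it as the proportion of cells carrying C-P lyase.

The profile needs support from phnI and phnM. Even with validated references, phnJ can run roughly tenfold above a required partner and trend the opposite way, probably because short fragments of other proteins match it. Count each gene separately, divide by its length and copies per carrier, and normalize as before. Check that all three give similar abundances, come from the same lineages and change together with depth. If they differ, recalculate using shared lineages. Should disagreement remain, report all three, provisionally prefer the lower plausible values, and claim only trends they all share.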